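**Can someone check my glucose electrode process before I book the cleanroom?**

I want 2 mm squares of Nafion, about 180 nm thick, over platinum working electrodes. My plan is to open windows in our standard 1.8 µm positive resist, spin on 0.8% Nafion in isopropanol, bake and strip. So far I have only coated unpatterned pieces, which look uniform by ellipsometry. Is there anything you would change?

**Best answer**

I would change the resist to 15–20 µm of AZ 4620 or similar. Your tenfold margin exists only after drying. That mixture is about 0.3% solids by volume, so your coating represents 180 nm ÷ 0.003, or 60 µm, of liquid. It will probably cover your walls until it is nearly set, joining the squares to the waste you want to remove. Deep wells help each square dry on its own.

Keep your dilution (one part 5% stock to five of isopropanol), spin for 3–10 seconds at 750–1000 rpm, and give it 20 minutes at 120 °C in a convection oven.

Try a scrap first to find a solvent, soak time and agitation that remove the baked resist. Count lost or connected squares, and profile their centres and edges, because your flat pieces may underestimate what a well retains. If Nafion spans the walls, deposit less before you consider thinner resist.

This comes from a single lab's practice, so the minimum workable height is unknown. You can check by running a 1.8 µm scrap alongside.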